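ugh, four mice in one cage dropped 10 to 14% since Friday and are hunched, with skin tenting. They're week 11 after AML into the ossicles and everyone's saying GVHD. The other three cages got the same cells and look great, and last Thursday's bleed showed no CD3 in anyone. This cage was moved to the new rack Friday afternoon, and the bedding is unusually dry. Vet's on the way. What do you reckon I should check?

Check their water right now. One cage, a rack move, skin tenting and dry bedding all point to dehydration from a supply that has failed since Friday. GVHD is unlikely with no CD3 last week and healthy mice given the same cells.

If the rack has automatic watering, press the valve at that position and see whether water flows. Check that the cage is fully docked, the valve is present and the rack line is connected and open. If it uses bottles, look for an airlock, a blocked sipper or a spout they can't reach. Even a working valve can be the problem if these mice have only ever used bottles. Check every other cage that moved, too.

Give them a bottle you've seen drip, plus hydration gel and moistened chow on the floor, and put half the cage on a low heat pad. Eager drinking all but confirms it. Have warm sterile saline ready for the vet, who will probably want about 0.5 to 1 ml subcutaneously per mouse. Record weights now and compare them with your protocol's limits, and tell the vet straight away about any mouse that is cold, barely responsive or unable to drink.

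They should look brighter within hours and regain much of the weight in 24 to 48 hours. If the water was fine or they don't rebound, check food access and cage airflow, then ask about infection, especially if there is diarrhea. A blood count and repeat human CD45, CD33 and CD3 stain once they are rehydrated would cover leukemia progression and GVHD. If any must be euthanized, collect ossicles, marrow and spleen, and fix liver, gut, skin and kidney.

Log the episode and report it to the facility, and hold any dosing or bleeds until they recover, since dehydration distorts counts. After future moves, test each valve and check the cage the next morning.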